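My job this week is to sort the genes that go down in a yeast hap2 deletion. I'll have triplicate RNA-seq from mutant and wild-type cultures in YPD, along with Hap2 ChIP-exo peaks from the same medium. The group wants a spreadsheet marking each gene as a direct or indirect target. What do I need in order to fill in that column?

A quick join of the two lists could mark real direct targets as indirect. Around a third of occupied Hap2/3/5 sites can be absent from ChIP-exo, and their genes are about as often factor-dependent as those at sites seen by ChIP and footprinting together.

I can trust a promoter peak over CCAAT at a downregulated gene. To judge the blanks, I'll count how many independently established targets our map finds. Then comes the cheap step that can rescue most misses: checking another good ChIP dataset for the missing targets and my motif-bearing responders. Even a second blank won't prove a site empty.

If known targets keep failing to appear, I'll need to mutate the motifs or footprint them. Footprinting means CPD-seq on UV-irradiated cells and naked DNA at about 30 times the usual depth, training a classifier on normalized differences at known bound and presumed unbound motifs, and checking that candidate footprints vanish without Hap2.

The column gets three values. Dependent genes with a proximal motif and no peak go in as "candidate."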